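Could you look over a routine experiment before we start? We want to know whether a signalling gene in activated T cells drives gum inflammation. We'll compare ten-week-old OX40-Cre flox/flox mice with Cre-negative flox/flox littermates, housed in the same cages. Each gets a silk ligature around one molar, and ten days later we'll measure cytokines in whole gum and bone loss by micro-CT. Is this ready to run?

Differences in oral bacteria are the usual objection, but sharing cages takes reasonable care of that.

What concerns me is that a single gene's activity decides which cells get altered, in a tissue where nobody has shown it to be selective. A label earns its reputation among the few cell types first examined. Elsewhere, others may carry it, and their contribution gets booked to the intended cells. CD4 is a good example: mouse B cells lack it, but most marginal zone B cells in rat spleen have it, so counting by CD4 inflates the T cells there.

Your label is the Cre driver, and the unexamined cells are the gum epithelium. If they lose the gene too, you could blame T cells for a faulty barrier, and littermates wouldn't reveal it.

The OX40-Cre knock-in recombines extensively in healthy epidermis and hair follicles, making intact mice combined T cell and keratinocyte knockouts. For gum this is only a suspicion, so check before starting. Section gums from healthy Cre-positive Rosa26 reporter mice, and measure deletion of your own allele in sorted epithelial cells. If it is deleted, do as skin studies must: put mutant or Cre-positive wild-type marrow into irradiated Cre-negative hosts, wait eight to twelve weeks, and confirm chimerism before tying the ligatures.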